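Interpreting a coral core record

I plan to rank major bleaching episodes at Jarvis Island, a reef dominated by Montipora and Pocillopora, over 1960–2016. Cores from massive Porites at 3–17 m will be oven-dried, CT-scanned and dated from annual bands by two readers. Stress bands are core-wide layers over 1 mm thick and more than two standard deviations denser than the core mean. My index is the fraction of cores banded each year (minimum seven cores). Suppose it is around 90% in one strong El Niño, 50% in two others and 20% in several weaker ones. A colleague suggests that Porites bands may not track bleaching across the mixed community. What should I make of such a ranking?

Stress-band methods rely on massive, long-lived colonies that lay down readable annual bands and survive bleaching to record it. Your Porites are exactly that material.

Your colleague is right that Montipora and Pocillopora generally bleach and die more readily, so 50% banded does not mean that 50% of the reef bleached. To reverse your ranking, however, events that were worse for Porites would have to be milder for its neighbours. At a small island where El Niño warms the whole sampled depth range, that is unlikely across gaps as wide as yours.

Cores also record only survivors, and severely stressed colonies may stop growing, so check for hiatuses and mortality scars. This bias mainly understates the worst events, making it unlikely to have created your 90% peak. Finally, with seven cores, each shifts the index by about 14 percentage points, so 50% versus 20% is tentative in thinly sampled years.

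I would accept the ranking as relative severity in broad tiers: one exceptional episode, two intermediate ones and several mild ones, consistent with the weaker El Niños leaving fewer bands. Give core counts for each year, avoid ranking within tiers, and describe it as a Porites-based index rather than percentage community bleaching or mortality.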